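At first glance, yeast lacking the chromatin assembly factor CAF-1 seem terrible at copying DNA. Yet unlabelled, they replicate almost on schedule. EdU, the label for new DNA, can stall them at a dose normal yeast tolerate, for unknown reasons. My note from this reading is that identical labelling can burden strains unequally.

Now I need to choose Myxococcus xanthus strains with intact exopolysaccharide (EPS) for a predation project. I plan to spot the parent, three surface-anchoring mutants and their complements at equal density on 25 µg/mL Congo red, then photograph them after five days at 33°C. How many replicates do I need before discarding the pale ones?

I too would be growing mutants in their label, so any intolerance would pass for a defect. Congo red is my EdU, although here I know what to suspect: routine doses can inhibit cells with compromised envelopes. Thin growth stains weakly, and I could discard a good strain however often I repeated the plate. Complementation would reassure me falsely, since it also restores dye resistance.

My replicates should therefore go first into triplicate tenfold dilutions, with and without dye. I'll divide the count with dye by the count without and compare each mutant's ratio with the parent's. Separately, I'll stain on 50 µg/mL calcofluor white and on 20 µg/mL trypan blue, discarding only strains that grow comparably but stain weakly on both.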